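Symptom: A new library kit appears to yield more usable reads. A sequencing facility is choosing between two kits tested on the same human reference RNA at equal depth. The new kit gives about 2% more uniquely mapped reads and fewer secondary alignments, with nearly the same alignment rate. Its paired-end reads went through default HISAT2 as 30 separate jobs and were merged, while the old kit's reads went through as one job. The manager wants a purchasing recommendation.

Recommending the new kit now could credit it with an alignment artifact. HISAT2 learns junctions as it runs, and these seem mostly to expose additional placements. Small jobs learn fewer, so some multimapped reads get labeled unique. That alone can add a percent or two to unique reads and remove about a tenth of secondary alignments, with alignment rate almost unchanged. Evidence for these sizes is limited, so realign the new kit's reads unsplit and calculate 100 × (merged − unsplit) / unsplit for both counts. Then judge the kits on unsplit runs only.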